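On day four of pregnancy, an injection of the implantation signal LIF fails in certain mice with deficient uterine glands and a weak progesterone response. On day five it works, because their uteri become receptive about a day late.

Mouse marrow cultures are usually harvested for dendritic cells, a type of immune cell, after a week. One class of progenitor looks barren then but peaks in the third week, probably because it passes through several intermediate stages. In both cases, the standard calendar disguises delay as incapacity.

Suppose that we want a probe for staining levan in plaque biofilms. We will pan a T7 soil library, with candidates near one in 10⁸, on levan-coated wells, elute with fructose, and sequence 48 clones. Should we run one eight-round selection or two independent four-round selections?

Duplicating a short procedure leaves its deadline unchanged, so anything slow is missed twice. Round four corresponds to the premature injection or harvest, and two empty results would wrongly persuade us that no probe exists.

Carbohydrate binders on T7 can gain as little as about 15-fold per round, even with multivalent display and sugar elution. Our candidate would be near one in 2,000 after four rounds, and would need at least six to reach 10%. Choose the eight-round selection. Since that rate is provisional, archive every round, sequence recurring inserts, and confirm levan binding with purified protein.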